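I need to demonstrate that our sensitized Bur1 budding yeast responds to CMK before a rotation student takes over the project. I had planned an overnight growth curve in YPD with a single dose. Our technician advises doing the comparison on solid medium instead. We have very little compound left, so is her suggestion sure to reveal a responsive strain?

Yes, agar is the established way to show it: CMK there blocks sensitized Bur1 growth for days. In broth, inhibition wanes within about a cell cycle, and users find that the cells keep growing, so your curve could make a good strain look resistant.

Spot threefold dilutions beside the parent on YPD with 10 µM CMK and on a matching DMSO plate. Results do vary across groups, so check your strain in a small liquid culture too. Accept it if either format shows a drug-dependent defect that the parent lacks.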